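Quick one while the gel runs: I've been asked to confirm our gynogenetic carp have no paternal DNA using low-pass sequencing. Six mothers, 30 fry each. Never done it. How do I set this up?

Sequence the mothers and sperm donors deeply, run each fry at about 1X, and count alleles that only the donor could have supplied. Individual genotypes are unreliable at that depth, but the total across thousands of sites is very clear. Get donor fin clips or leftover milt now, as those are the easiest samples to lose.

- Sequence all six mothers and every donor at 25 to 30X. Index the 180 fry individually, with unique dual indexes. For common carp, 1X is about 1.7 Gb each, or roughly 300 Gb altogether.
- Use rinsed tail tissue stored in 95% ethanol, and extract it away from milt and donor DNA.
- Include a blank per plate and, if available, five to ten normally fertilised fry. Run each mother at 1X alongside them to measure background error.
- Map with BWA-MEM, remove duplicates, and require mapping and base qualities of 30 and 20. Exclude repeats and unusually deep sites, since common carp's duplicated genome invites mismapping.
- For each family, choose sites where the parents are opposite homozygotes and the mother has no donor reads. Count alleles in the fry with bcftools mpileup or ANGSD.

True gynogens should match the maternal background, usually well below 1% donor reads. Ordinary diploid offspring give about 50%, and triploids about 33%, which can happen when sperm escapes irradiation and the egg is then shocked. Plot the fraction in 1 to 5 Mb windows too, because incomplete irradiation can leave fragments that the average hides. Re-extract any suspect fry and sequence them at 10X.

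If the sperm came from another species, map to both genomes together and count donor-specific reads, for which 0.5X is usually ample. If a same-species donor is unavailable, count alleles absent from the mother and compare with your controls.

Don't require fry to match their mother exactly, since induced gynogenesis loses heterozygosity. Report "no paternal DNA detected", with a detection limit estimated by computationally spiking donor reads into maternal data.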